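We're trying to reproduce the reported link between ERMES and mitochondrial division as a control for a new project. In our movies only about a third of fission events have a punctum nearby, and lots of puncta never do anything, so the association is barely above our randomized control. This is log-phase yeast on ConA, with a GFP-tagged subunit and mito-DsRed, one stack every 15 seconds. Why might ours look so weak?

I'd first suspect that you're missing dim puncta while your randomized control sets chance too high. The published association was roughly 60 percent of divisions (Murley and colleagues, 2013), so don't expect every event to score. Idle puncta are normal, because contacts far outnumber divisions during a short movie.

1. Puncta may be dropping below detection. Check whether counts and association fall between the first and last thirds of each movie. If so, shorten the movies or try Mdm34-mNeonGreen. Also make sure your stacks span the whole cell.

2. Your definition of nearby may be too generous. Six puncta on 20 µm of tubule, each with 0.5 µm either side, cover 30 percent by chance. Fix a cutoff beforehand, around 300 nm, and compare full 3D distance distributions with random positions along the same cell's mitochondria. Check channel registration with beads first.

3. Fifteen seconds may be too slow to score reliably. Tips recoil after division, and crossing tubules that separate can look like fission, pulling your result towards chance. Try stacks every three to five seconds for about three minutes, acquiring both colours at each plane. Score the last frame before separation.

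4. The labels or mounting may be disturbing the mitochondria. DsRed can aggregate, tagged ERMES subunits can be partly functional, and sealed cells run short of oxygen. If tubules look swollen or fragmented, use an open dish with fresh medium, check growth on glycerol, and try another subunit or a monomeric red protein.

Start with your existing movies. Hide the green channel, pick only early events that clearly separate in 3D and stay apart for several frames, then reveal the puncta. If association improves, scoring or bleaching is the likely culprit.

If it stays weak, image Dnm1-GFP under the same conditions. Nearly every true fission should carry Dnm1, so this tests your event calling. For the final comparison, aim for at least 50 events across three cultures.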